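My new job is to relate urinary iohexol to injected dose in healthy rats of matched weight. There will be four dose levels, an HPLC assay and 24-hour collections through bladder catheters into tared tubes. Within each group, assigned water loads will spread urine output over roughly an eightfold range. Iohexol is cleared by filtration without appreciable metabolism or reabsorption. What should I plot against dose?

Any adjustment by a second measured quantity needs thought, because it adds error and may have little to remove. That is probably why multiplying by daily urine volume so often fails to improve dose correlations in uniformly kept rats, even for polar metabolites. Their dilution may already be fairly even, leaving collection error to cancel the benefit.

But that requires dilution to be a minor source of scatter, and our water loads make it a major one. Nearly all the iohexol should emerge within the day whatever the flow. Two rats on the same dose could therefore differ eightfold in concentration through water alone, far beyond any weighing error.

The ordinary conversion is right. I will obtain each volume from the urine's weight and density, multiply by concentration, and plot amount excreted against amount injected.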